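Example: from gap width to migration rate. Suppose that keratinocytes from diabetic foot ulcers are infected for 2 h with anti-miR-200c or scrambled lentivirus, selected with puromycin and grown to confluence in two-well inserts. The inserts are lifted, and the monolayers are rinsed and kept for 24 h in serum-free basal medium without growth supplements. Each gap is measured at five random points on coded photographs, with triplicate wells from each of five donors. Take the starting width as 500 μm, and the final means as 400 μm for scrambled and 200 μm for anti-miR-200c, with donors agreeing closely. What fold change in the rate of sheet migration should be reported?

I need the distance travelled, so I start by subtracting: the scrambled gap closes by 100 μm and the anti-miR-200c gap by 300 μm. But does closure mean migration here? The assay works best on adherent cell lines that form even monolayers, start from a clean edge and divide little during the measurement. Keratinocytes advance well as cohesive sheets, and inserts give them a reproducible edge. Both gaps remain open, so neither measurement has hit a ceiling.

I do wonder about division, since inhibiting miR-200c could alter proliferation. To explain this result, extra cells would have to drive each edge a further 100 μm, several cell diameters, within a day. These are confluent primary cells from chronic wounds, rinsed and kept without serum or growth supplements. Some will finish cycles already begun, but I expect too little division, and too small a difference between groups, to account for that advance. Both groups also went through the same infection and selection.

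I would report a threefold increase in sheet migration rate with anti-miR-200c. Averaged over 24 h, the gap closes at 12.5 versus 4.2 μm/h, which is about 6.3 versus 2.1 μm/h per edge.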